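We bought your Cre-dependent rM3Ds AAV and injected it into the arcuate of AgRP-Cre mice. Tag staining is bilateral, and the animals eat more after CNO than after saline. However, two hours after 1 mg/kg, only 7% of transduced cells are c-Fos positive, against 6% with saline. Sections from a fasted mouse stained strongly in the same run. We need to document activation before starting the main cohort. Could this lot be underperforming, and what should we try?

The lot is probably fine, given the expression and feeding response. Your fasted control clears the stain, but in AgRP neurons rM3Ds can phosphorylate CREB and drive feeding with little or no c-Fos induction, so don't exclude mice for lacking it.

- I'd stain your spare two-hour sections for phospho-CREB (Ser133) with the tag, using the fasted mouse as a positive control. Compare percent positive and nuclear intensity, and power the main cohort on phospho-CREB.
- For new tissue, use about four fed, handling-habituated mice per group early in the light phase, since hunger and stress raise the baseline. Add phosphatase inhibitors to buffers.
- Remove food at injection and keep a series for Fos, as small effects remain possible.
- Give CNO to mice with a control virus to confirm that feeding depends on the receptor.

If phospho-CREB is flat, try 3 mg/kg, then Agrp qPCR at two hours or cAMP imaging. Slice recordings can mislead because Gs may not depolarise these cells. If those checks also fail, send us the lot number and images.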